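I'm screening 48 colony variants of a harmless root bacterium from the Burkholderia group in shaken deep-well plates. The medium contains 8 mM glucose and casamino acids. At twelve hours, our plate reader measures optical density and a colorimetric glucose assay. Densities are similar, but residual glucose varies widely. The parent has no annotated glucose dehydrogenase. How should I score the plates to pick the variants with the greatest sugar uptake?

Add a gluconate assay before choosing any winners. Similar growth with very different glucose loss suggests that some wells are converting glucose to gluconate and leaving it in the medium. The parent's annotation cannot exclude that. Even isogenic variants can differ widely, with some leaving most of their sugar carbon outside the cells for later use.

Run replicate plates with uninoculated wells, and harvest from early growth into stationary phase, most frequently around glucose depletion. A single harvest can miss peaks that occur at different times.

Split each cell-free supernatant between enzymatic glucose and gluconate assays, and check for 2-ketogluconate. Total these compounds in mM for each well. Subtract that total from the starting total and multiply by six to get mmol/L of sugar carbon consumed. Rank on this score at matched times.

For instance, a well with 1 mM glucose and 5 mM gluconate ties with one containing 4 mM and 2 mM. Each has consumed 12 mmol/L. Too little is known to predict conversion by variant, so assay them all.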